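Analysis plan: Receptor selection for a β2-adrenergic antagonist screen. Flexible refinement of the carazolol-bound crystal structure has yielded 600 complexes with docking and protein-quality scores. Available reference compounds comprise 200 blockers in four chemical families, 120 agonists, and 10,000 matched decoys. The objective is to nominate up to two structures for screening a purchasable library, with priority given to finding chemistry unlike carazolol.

These complexes arise as the pocket adjusts to successive placements of carazolol. Each retains that imprint once emptied, and a non-native imprint may serve other families best. Because native-like models can also underperform the crystal, neither ligand RMSD nor the Asp113 salt bridge will determine eligibility.

1. A quarter of each blocker family will be reserved.
2. The 25 complexes with the best equally weighted, normalized scores will be encoded, with the crystal, as interaction fingerprints.
3. Fingerprints will be clustered hierarchically at Jaccard distance 0.6, adjusted to yield a handful of groups.
4. Every group's leading member will advance, including singletons and flipped poses.
5. The remaining reference compounds will be docked in triplicate into these models and the crystal, retaining best scores.
6. Performance will be 100 × (A − 1/3)/(2/3), where A is the area under true-positive rate versus square-root false-positive rate. Decoys and agonists will serve separately as negatives.
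7. Family-level enrichment at 1%, 5% and 10% will guide nomination, with the crystal eligible.

Since this strategy has only limited retrospective support, nominees must also succeed on the reserved blockers.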